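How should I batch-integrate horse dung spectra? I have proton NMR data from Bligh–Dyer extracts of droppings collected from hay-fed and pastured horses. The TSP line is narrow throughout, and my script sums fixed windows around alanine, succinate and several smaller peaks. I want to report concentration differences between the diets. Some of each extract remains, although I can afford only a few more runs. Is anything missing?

A window integral counts everything beneath a peak, and fecal extracts can carry broad, variable background across 1–5 ppm despite narrow TSP. Your script would report that extra area as metabolite.

Magnify an equally scaled overlay. If the valleys fan apart, spend your remaining runs on aliquots from both diets, passed through 3 kDa filters (ten rinses first, then 14,000 × g, 30 minutes, 4 °C). These show where the baseline belongs.

Next, add a correction to your script. Set n = W/(Hz per point). From each point of the phased spectrum, subtract the lowest value within n points on either side. Then subtract the mean of the result's first sixteenth, which must contain no peaks.

Begin at W = 175 Hz, but tune it against the filtrates, since small widths shave peaks and large ones leave background. Apply one width to every horse, exclude the widened water region, and integrate.

Believe differences that persist at neighboring widths and in the filtrates. Accuracy in horse samples is unproven, so check important compounds by standard addition.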